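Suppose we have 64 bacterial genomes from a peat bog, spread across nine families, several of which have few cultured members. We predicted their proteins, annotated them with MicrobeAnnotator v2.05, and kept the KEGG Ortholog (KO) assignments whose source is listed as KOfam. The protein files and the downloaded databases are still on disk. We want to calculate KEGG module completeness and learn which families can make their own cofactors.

The right calculation follows from how a KO assignment comes about. A protein is scored against a profile built from known members of that KO. Relatives with other functions also match, so the profile normally carries a bit score threshold to separate them from true members.

A profile built from very few sequences has no threshold. MicrobeAnnotator v2.05 accepts any match to it, even with an e-value above 1, and still labels the call as KOfam. Completeness counts only presence, so a chance match fills a step as fully as a real enzyme. Scoring our lists as they stand would therefore inflate it.

The chief correction follows directly. We list every KO lacking a numeric threshold in our KOfam release's metadata and delete those KOs from all genomes.

If we need one back, we must supply the missing standard. We score its profile against the sequences that built it and restore only hits reaching the lowest of those scores. An e-value cutoff alone could admit superfamily relatives. Without rescoring, dependent modules are unassessed.

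For the other profiles, we keep hits meeting their thresholds. However, thresholds reflect known sequences, so real homologs in unfamiliar families can fall short. We therefore return to unfiltered search results, rerunning the search if necessary. For each unannotated protein, we collect hits satisfying both conditions:

E-value ≤ 1e-5 and bit score ≥ 0.5 × threshold.

Weak matches to competing KOs leave the function ambiguous, so we assign a KO only when all collected hits name it.

Finally, we take each protein's accepted hit with the lowest e-value, recalculate completeness, and compare values before and after removal and rescue.

These relaxed cutoffs have only computational support in bacteria and may not be optimal. A rescued enzyme might use a related substrate, so we check decisive calls against reference alignments, conserved domains, and neighboring genes.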